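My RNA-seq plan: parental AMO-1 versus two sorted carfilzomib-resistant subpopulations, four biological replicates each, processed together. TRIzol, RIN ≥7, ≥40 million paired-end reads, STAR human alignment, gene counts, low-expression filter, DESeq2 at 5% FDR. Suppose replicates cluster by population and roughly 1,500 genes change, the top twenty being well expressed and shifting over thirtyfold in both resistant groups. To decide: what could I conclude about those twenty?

I could conclude that those twenty transcripts really do differ greatly in abundance between parental AMO-1 and both resistant subpopulations. They would be a robust expression signature of these resistant cells and good candidates for functional work.

Could library preparation, sequencing or analysis produce such shifts? An artefact would have to distort particular genes more than thirtyfold, consistently separating eight resistant libraries from four parental ones. The samples are processed together, so no processing batch lines up with resistance. Biases from transcript length, GC content and mappability apply to the same gene in every sample, and largely cancel between derivatives of one cell line. Differences in RNA quality above RIN 7, or in amplification, can move estimates modestly, but are not a credible source of replicated changes of about five log2 units. DESeq2 corrects for sequencing depth, and a normalisation error would shift genes broadly without singling out these twenty.

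The usual source of spectacular but unreliable ratios is a handful of reads in both groups. That does not apply to well-expressed genes at this depth. As an illustration, 3,000 reads against 100 is far beyond counting noise. If a gene is nearly silent on one side, its exact fold change will be imprecise, but its direction and large size will stand. Clustering by population also shows that the differences between groups dominate the variation among replicates.

I would report the twenty as strongly differentially expressed, giving direction, normalised counts, shrunken log2 fold changes and adjusted p-values for each comparison. Repeating the measurement by qPCR is unnecessary for that claim. Whether any of them causes resistance is the next question, which I would address by knockdown or overexpression followed by carfilzomib dose-response curves.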